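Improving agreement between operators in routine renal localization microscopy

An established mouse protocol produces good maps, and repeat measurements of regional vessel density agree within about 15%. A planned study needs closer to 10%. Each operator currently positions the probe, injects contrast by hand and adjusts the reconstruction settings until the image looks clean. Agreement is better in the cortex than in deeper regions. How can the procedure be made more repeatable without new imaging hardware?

Lock the reconstruction settings first, because tuning until an image looks clean directly changes measured density. Reaching 10% is plausible with these steps:

1. Reprocess existing repeats with one pipeline, fixing the clutter filter, tracking rules, pixel size and region definitions. Set detection thresholds relative to noise at each depth. Suppress noise before localization and avoid any detection cap that frames routinely reach, since it may favor bright cortex over faint medulla. Any improvement shows how much disagreement came from processing.
2. Standardize contrast preparation, dilution and time since activation. Use a tail vein catheter and a syringe pump, keeping the bubbles mixed. Without a pump, time a fixed bolus, such as 50 µL over 10 seconds, with a fixed flush.
3. Clamp the probe on a long-axis plane through the hilum and papilla, matching a reference image at the same depth and gain. Small tilts change how much medulla is sampled.
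4. Hold body temperature near 37 °C, standardize anesthesia, and analyze equal numbers of respiration-gated frames, enough for density to approach a plateau.

Validate by having each operator scan the same six to eight mice twice in random order, repositioning and allowing contrast to clear each time. Report cortex and medulla separately, using the metric behind your 15%.

If deeper regions still miss the target, average two independently positioned acquisitions, which cuts random error by about 30%, or keep one operator per animal, balanced across groups.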